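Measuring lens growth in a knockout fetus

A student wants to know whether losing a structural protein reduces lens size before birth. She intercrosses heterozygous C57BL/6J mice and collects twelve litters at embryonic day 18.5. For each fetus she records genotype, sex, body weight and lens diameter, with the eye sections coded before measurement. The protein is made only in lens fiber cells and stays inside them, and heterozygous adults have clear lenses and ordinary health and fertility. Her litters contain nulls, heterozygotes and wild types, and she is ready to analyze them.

The usual analysis compares nulls with their wild-type littermates, and its weakness is that anything affecting the whole litter cancels out. That matters when a gene acts in the mother, uterus or placenta, as Dio3 does in controlling thyroid hormone exposure. Wild-type fetuses with a mutant mother and mutant neighbors may then be abnormal themselves, and concurrent wild-type × wild-type matings are needed to reveal it.

Here, however, the protein is confined to lens fiber cells and the carrier mothers are healthy. The mutation has no plausible route to the shared pregnancy environment. Littermates are therefore the right controls, and the student can proceed with the animals she has.

She should model lens diameter with genotype, sex and litter size as fixed effects and litter as a random effect. She should then report null minus wild type and heterozygote minus wild type, each with a confidence interval. Plotting diameter against body weight will show whether a small lens simply belongs to a small fetus. An additional cross would use more mice while adding little to this answer.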